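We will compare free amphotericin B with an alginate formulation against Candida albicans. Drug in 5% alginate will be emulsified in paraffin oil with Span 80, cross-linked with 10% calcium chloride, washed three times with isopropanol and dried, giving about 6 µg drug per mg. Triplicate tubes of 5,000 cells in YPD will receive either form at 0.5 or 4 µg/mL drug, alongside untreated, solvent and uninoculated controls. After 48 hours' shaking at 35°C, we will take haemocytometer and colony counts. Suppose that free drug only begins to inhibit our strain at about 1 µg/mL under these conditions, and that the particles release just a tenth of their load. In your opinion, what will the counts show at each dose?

I'll start with what the yeast actually encounter. Free drug supplies 0.5 or 4 µg/mL, whereas the particles release only 0.05 or 0.4 µg/mL, both below the inhibitory threshold.

What else differs between the tubes? The formulation adds roughly 0.08 or 0.67 mg/mL of particles, which the solvent control doesn't match. Could the carrier itself inhibit growth? Calcium alginate is essentially inert to Candida, and the calcium it brings would be a few millimolar at most, which is readily tolerated. Isopropanol would need to approach percent levels, yet the entire particle mass is under 0.07% of the culture. Traces of oil and Span 80 should be similarly harmless. Empty particles would confirm this, but I expect no effect.

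I might also mistake particles for yeast in the haemocytometer. That would matter in a sparse culture, but these should reach roughly 10⁸ cells per mL, and plating provides a separate check.

So at 0.5 µg/mL, I expect both forms to give counts close to the untreated and solvent controls. At 4 µg/mL, free drug should give far fewer cells and few or no colonies, while the formulation should still allow near-control growth because it releases too little drug.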